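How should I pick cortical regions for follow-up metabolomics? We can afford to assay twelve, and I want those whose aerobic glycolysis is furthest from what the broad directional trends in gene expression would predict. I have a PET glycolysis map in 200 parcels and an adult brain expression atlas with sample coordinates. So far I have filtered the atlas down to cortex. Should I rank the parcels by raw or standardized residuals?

Studentized residuals are reasonable, but undo that filter first. Your shortlist depends on the gradients used for prediction, and a poorly estimated gradient can make an ordinary parcel look exceptional.

Cortical samples resemble each other fairly closely. Subcortex, brainstem and cerebellum provide large contrasts that help a position-guided model find axes continuing through cortex. Gradients learned with those samples can explain cortical glycolysis better, so I would proceed this way.

1. Reload every structure and adjust for donor across them jointly. Normalizing structures individually would erase the useful contrasts.
2. Set up partial least squares to predict standardized (|x|, y, z) from centered expression X.
3. Pick the number of components with repeated tenfold cross-validation on 70% of the samples. Check coordinate prediction on the other 30%, and try leaving out donors. About three components is typical.
4. Train again on the full atlas and obtain T = XR, with R the fitted rotations. The scores should run roughly front to back, top to bottom and midline to side.
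5. Apply your cortex filter here. Spread the scores over the surface by distance weighting, choose the smoothing by held-out score prediction, and average into your 200 parcels.
6. Fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Compare it with spun maps and plain coordinates, since location alone can produce agreement.
7. Run the cortex-only version as a control and bootstrap the R² difference. The whole-brain benefit has not been widely confirmed, and extra samples may explain some of it.
8. If you can get another adult dataset, refit on the common genes, apply the model and check that regional scores correlate.

Now rank the absolute studentized residuals from step 6, favoring parcels that stay near the top when you omit a donor. Be wary of spending an assay on one that stands out only under the cortex-only fit.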